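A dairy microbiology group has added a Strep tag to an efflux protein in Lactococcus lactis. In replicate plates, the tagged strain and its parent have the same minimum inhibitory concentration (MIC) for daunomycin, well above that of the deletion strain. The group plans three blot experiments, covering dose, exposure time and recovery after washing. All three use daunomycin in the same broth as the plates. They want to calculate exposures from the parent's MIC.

Match the planned drugs to those already tested. Cells experience a dose relative to their own MIC, so a fraction f of the parent's MIC equals f × L of the tagged strain's, where L = parent MIC/tagged MIC. Because L can differ even between close analogues, each additional drug would require its own comparison of parent, tagged and deletion strains. Here daunomycin is the only drug, protection is clear, and L = 1 within the assay's resolution. Thus f × L = f, and the group can calculate exposures as planned.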